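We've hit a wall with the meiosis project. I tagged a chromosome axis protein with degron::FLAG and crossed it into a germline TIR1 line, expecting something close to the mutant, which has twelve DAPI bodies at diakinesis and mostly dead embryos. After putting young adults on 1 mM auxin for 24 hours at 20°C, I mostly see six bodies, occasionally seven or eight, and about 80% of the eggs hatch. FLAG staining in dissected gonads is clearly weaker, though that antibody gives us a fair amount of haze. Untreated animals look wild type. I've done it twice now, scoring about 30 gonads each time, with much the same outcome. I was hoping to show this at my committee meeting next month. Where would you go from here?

I'd treat for longer before changing anything else. Nuclei take roughly two days to get from meiotic entry to diakinesis, so the oocytes you scored were probably already in pachytene when auxin arrived, with pairing, synapsis and the start of recombination behind them. The embryos came from older nuclei still. Your occasional seven or eight bodies may be the first affected oocytes coming through.

Put L4s on 1 mM and 4 mM auxin and score the last two oocytes at 24, 48 and 72 hours, alongside untreated, TIR1-only and mutant animals. Move the mothers daily and count hatching and males for each interval, so early healthy eggs don't dilute the effect. Also grow a group on auxin from L1, which shows the strongest phenotype you can expect. If counts climb toward twelve, timing was the problem.

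The next possibility is incomplete depletion, since a little axis protein can support a lot of crossing over. Look in your existing images for FLAG tracks along chromosomes, which would mean protein remains. Next time, stain untagged worms in parallel to define the haze, and costain another axis component, such as HTP-3, to show where to look. Preabsorbing the antibody against fixed untagged worms should reduce the background.

If tracks persist and you still get six bodies after long treatment, confirm that TIR1 is homozygous and test fresh plates with a germline degron known to work. Then try another germline TIR1 line, as these can silence, or put the degron over the null to reduce the starting dose. Moving the tag is the last resort, in case it is inaccessible on the axis.

The time course takes about a week, so you can repeat it before your committee meets. Keep the 24-hour samples too, and stain for SYP-1 and RAD-51. Mutant-like early nuclei and normal late oocytes in the same gonad would make a very good slide.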